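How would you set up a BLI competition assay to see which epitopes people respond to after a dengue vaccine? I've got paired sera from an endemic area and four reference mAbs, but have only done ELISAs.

I would immobilize the antigen, saturate it with serum antibody, then measure how much each reference mAb can still bind. It is essentially a blocking ELISA read in real time.

1. Choose antigen that all your mAbs recognize. Biotinylated recombinant E works for fusion loop and domain III antibodies, but dimer epitopes need stabilized E dimers, and some quaternary epitopes require particles. Match the serotype to each mAb.
2. Purify IgG with protein G and restore the original serum volume to reduce background. Heat-inactivated serum at 1:10 to 1:20 can also work.
3. Soak streptavidin sensors for 10 minutes in PBS with 0.1% BSA and 0.02% Tween 20. Use 200 µL per well in black plates at 1,000 rpm and 25 to 30 °C.
4. Take a 60 second baseline, load antigen at 2 to 10 µg/mL to about 0.5 to 1 nm, and take another baseline.
5. Bind the sample for 10 to 15 minutes, rinse for 30 seconds, then bind mAb at about 100 nM for 3 to 5 minutes. Use a fresh sensor for each combination.
6. Include flavivirus-naive serum, each mAb blocking itself, an antigen-free sensor, and a serum-loaded sensor dipped into buffer to correct for dissociation.
7. Zero at the start of the mAb step and calculate percent blocking as 100 × (1 − sample response/naive serum response).

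Pilot a few pairs over threefold dilutions, aiming for self-blocking above 90%. Then run each person's visits together in duplicate. In an endemic area, baseline sera may already block completely, especially at the fusion loop, so compare the dilutions giving 50% blocking and stratify by baseline serostatus. Previous Zika infection or other flavivirus vaccination can contribute too.

Blocking shows binding at or near an epitope, so pair it with neutralization data. If you have hundreds of samples or need whole virions, a blocking ELISA with biotinylated mAbs is cheaper and usually easier.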